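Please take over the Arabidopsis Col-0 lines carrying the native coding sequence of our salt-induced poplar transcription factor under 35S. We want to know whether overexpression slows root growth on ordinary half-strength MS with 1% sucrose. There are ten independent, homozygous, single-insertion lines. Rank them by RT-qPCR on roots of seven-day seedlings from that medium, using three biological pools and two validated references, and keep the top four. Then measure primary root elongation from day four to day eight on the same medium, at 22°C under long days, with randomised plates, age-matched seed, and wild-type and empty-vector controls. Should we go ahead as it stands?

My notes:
Before I sow anything, I need to know whether ranking by transcript will give me the right lines for this question. The gene is salt-induced in poplar, but 35S replaces the promoter behind that induction, so I shouldn't need salt to get expression. The promoter works well in seedling roots, and I'll be measuring RNA in that organ, on the assay medium, inside the growth window. Any line that has silenced on its way to homozygosity will simply fall down the list.

Could plenty of message still give little active protein? The coding sequence is native, so it might retain a site for a conserved microRNA or encode a domain that keeps the factor unstable until stress arrives. Cleavage would largely show up as lower transcript, though, and nothing here points to translational repression or a need for activation. Even if the protein does need salt, finding no slowing would correctly answer whether overexpressing this sequence affects roots on ordinary medium. Tagging or altering it would answer something else.

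Keeping the top four narrows the expression range, which would matter if we wanted a dose-response curve. We want to detect an effect, and the strongest expressers offer the best chance. They are chosen without reference to root length, and four independent insertions make a shared positional artefact very unlikely. Severely affected transformants might have been lost earlier, but that would tend to understate any inhibition, and ten fertile lines give no hint of such trouble.

The likeliest false positive is late germination masquerading as slow growth, particularly with a stress-related factor that could touch abscisic acid signalling. Measuring the increment from day four to day eight removes most of that head start, and age-matched seed reduces it further. The sucrose is the same for every genotype, including both controls.

I'm confident the design answers what was asked. I'll go ahead as written, ranking all ten and taking the top four into the elongation assay.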